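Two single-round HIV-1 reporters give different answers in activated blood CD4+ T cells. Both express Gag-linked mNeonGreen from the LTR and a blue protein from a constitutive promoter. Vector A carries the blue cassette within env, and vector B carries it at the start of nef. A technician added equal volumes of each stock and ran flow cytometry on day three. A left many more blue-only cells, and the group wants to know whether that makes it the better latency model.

Start with what makes a cell glow. Blue requires transduction. Green also requires Tat to drive transcription and Rev to export unspliced RNA. With T blue cells, of which G are also green, the active fraction is a = G/T. Anything that lowers Tat or Rev therefore raises apparent latency, 1 − a.

A's cassette lies in the tat/rev intron, where it can sharply reduce both products despite intact exons. Its extra latency may thus be manufactured. It follows that the cassette belongs beyond the second coding exons, as in B, even without Nef. Confirm that B has a separate env deletion and retains its splice sites, Rev response element, polypurine tract and 3′ LTR.

This explanation predicts an RNA deficit. Transfect each vector alongside its parent and quantify spliced tat/rev relative to gag by RT-qPCR. Then measure tat and rev individually, since downstream insertion can also disturb their balance.

Next, a rises with inoculum, probably because cells with several proviruses have more Tat. Equal volumes need not give equal infection. Titrate both stocks, plot a against percent blue, and compare only the shared range. Both coordinates are measured with error, so fit by Deming regression.

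Time matters too, because a day-three count includes cells that are merely slow. Continue past day five, expecting most such cells to turn green while Tat-starved cells largely stay dark.

Finally, a shortage should be reversible. Tat supplied in trans should lift a and flatten the dose curve, while Rev alone should mainly restore output after stimulation. Low tat/rev RNA with a poor PMA/ionomycin response points to a defect. An activator combined with a histone deacetylase inhibitor can mask it.

The supporting evidence is narrow and other labs' findings are mixed, so let these checks decide. Whether intron length or promoter interference is responsible is unknown, so merely shortening A's intron may not help.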